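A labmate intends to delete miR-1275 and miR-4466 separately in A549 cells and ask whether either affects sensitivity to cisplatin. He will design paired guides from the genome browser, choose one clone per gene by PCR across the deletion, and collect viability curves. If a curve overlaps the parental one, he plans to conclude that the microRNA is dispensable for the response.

That conclusion requires loss of the mature RNA, which a deletion band cannot demonstrate. Both chromosome 6 microRNAs also match transcribed ribosomal repeats, poorly represented in hg38. Production from the repeats remains hypothetical, and results are mixed across labs. Deleting annotated miR-1275 does remove its RT-qPCR signal in MCF-7, so his design is worth testing in A549.

He should search hs1 for candidate loci and realign any raw reads to the repeats and annotated genes, keeping rRNA and multimappers. Only reads with distinguishing flanks can be assigned.

The essential addition is mature RNA RT-qPCR on parental cells and at least two clones per gene, each sequenced to confirm loss of all copies. It needs a spike-in and a target-free blank that the parent clearly exceeds.

Residual signal calls for small RNA sequencing down to 16 nucleotides, since longer fragments can also amplify. Clones retaining substantial microRNA are not null, and he should test the remaining candidates before attributing it. Clones that read at blank level can proceed to cisplatin.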